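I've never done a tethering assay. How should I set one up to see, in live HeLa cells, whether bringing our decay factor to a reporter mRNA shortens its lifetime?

I'd fuse your factor to PP7 coat protein (PCP), then switch off reporter transcription and count surviving mRNAs.

- Stably integrate a Tet-off reporter with about five PP7 loops for tethering and 24 MS2 loops for imaging in its 3' UTR. Express nuclear-localised MCP-Halo weakly.
- Induce for two hours, add 1 µg/ml doxycycline, and allow 30 minutes for export.
- Take z-stacks every 15 minutes for four to six hours, then fit cytoplasmic counts from about 20 cells per condition in three experiments.
- Compare PCP alone, a reporter without PP7 loops, and ideally an inactive mutant.

Image some fields only at the end to check bleaching. Pilot with RT-qPCR, which suffices for average half-life, and confirm by coding-region smFISH, since coat-bound decay fragments can resemble intact mRNA.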